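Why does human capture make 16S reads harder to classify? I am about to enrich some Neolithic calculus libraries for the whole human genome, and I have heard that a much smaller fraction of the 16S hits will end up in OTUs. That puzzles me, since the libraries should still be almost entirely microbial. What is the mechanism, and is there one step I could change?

The cause is unknown, although the effect is real. Expect the assigned fraction to fall by about half, even though the 16S proportion holds and the library stays below 1% human.

The drop belongs to the workflow as a whole, which includes hybridization to baits, 10–12 additional PCR cycles and separate pooling. One possibility is that enriched human ribosomal sequences pass a permissive 16S alignment and then fail the stricter OTU picking. The extra PCR or a batch effect could also produce unassignable reads. None of these is established, so changing one step is not a known fix.

You can plan without knowing the mechanism. Sequence a few libraries on both sides of capture, subsample to matching totals and analyse them identically. Compare unique assigned reads per million sequenced, with duplicates included in the total. A steady yield means you need no more depth. If it drops, try sequencing deeper by the measured ratio and verify that you gain unique assigned reads.

Use an uncaptured aliquot for the microbes if you have one to spare, and otherwise budget from the captured yield.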